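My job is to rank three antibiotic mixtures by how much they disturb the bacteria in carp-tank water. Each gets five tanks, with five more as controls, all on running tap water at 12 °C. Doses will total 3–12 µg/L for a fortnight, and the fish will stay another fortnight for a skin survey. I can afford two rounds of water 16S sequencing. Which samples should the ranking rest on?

The experiment carries on well after the treatment ends, and the convenient moment to collect is the finish. But when a population is turning over, the members that record an effect can be replaced by ones that don't. In pooled stem-cell screens, the strongest differentiation factors slow their own cells' growth, so unaffected neighbours overrun them and a late harvest loses the best hits.

My equivalent of those neighbours is probably the incoming water, displacing the drugs and the shifted community. If I sample alongside the skin survey, all three mixtures could look harmless, and I'd be ranking noise.

The timing has to come from what little is known about carp tanks. Water can lose its shift within a week of washout although skin stays altered, and at the low end of my range it can take two weeks to develop. So I'll filter and freeze weekly, but spend my two rounds on the pre-dose baseline and day 14, before the pumps stop. At equal read depth, I'll ask how far each mixture's Bray–Curtis distances to day-14 controls exceed those among the controls themselves, permuting whole tanks for the test. A mixture counts as disturbing the water only if that excess is there, and the skin results won't enter the ranking.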